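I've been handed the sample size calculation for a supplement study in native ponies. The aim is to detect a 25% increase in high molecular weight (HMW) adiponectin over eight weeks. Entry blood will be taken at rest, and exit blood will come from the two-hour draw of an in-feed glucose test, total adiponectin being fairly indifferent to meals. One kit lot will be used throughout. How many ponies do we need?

Before calculating, I should be sure that the two visits measure the same thing. Their equivalence is argued from an aggregate, though the endpoint is a subfraction, and aggregates flatten changes that only some of their contents undergo. I remember that kidney cells missing Rac1 have an overactive contraction signal just before division, yet an extract of the whole culture looks ordinary because most cells are at other stages.

Total adiponectin is my whole-culture extract, and it does conceal something. For reasons still unknown, the glucose test raises HMW around 20–50% in two hours. Our target lies inside that range, so a useless supplement could meet it. More ponies would merely make the false benefit more convincing.

The schedule has to change first, because resting and post-test HMW aren't comparable. I'll require at least three hours off hay and concentrates at both visits, with the exit HMW drawn immediately before the test meal. Then I'll estimate the standard deviation of within-pony changes from repeated resting samples, and use that to calculate the number needed for a 25% increase.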